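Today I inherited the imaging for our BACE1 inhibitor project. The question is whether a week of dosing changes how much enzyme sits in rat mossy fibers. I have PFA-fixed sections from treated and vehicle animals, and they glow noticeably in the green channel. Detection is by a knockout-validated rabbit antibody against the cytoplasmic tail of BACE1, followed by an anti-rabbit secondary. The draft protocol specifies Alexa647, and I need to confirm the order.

First I should check which molecule carries the dye. Alexa647 can spoil binding when it is attached to a small inhibitor, because it then forms a large part of the ligand. Here it sits on a secondary antibody roughly a hundred times its mass, and the inhibitor is only the treatment, so that concern does not arise.

I can therefore choose by background, and far red suits these sections. I will order the Alexa647 secondary, stain both groups together with a no-primary control, and image everything at the same settings.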